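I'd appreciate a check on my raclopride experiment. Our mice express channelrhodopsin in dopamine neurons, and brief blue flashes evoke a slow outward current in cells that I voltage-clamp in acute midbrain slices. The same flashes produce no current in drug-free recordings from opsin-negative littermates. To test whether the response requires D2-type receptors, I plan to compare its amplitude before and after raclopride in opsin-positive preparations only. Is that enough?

A light-evoked response can include a reaction to illumination itself, and drugs can change that reaction. This matters in behaving animals, where an activity-lowering drug may leave even opsin-free mice moving more during visible flashes. You are recording currents in isolated slices, with no vision, arousal or locomotion involved, so your within-cell comparison is appropriate.

1. Record a stable baseline with fixed flash power, duration and spacing.

2. Wash in raclopride and continue until the amplitude plateaus. Monitor series resistance against a preset exclusion limit.

3. Interleave vehicle recordings of equal length to measure rundown, using a fresh slice for each application.

4. Average several sweeps before and after treatment, and calculate each cell's amplitude change.

5. Compare those changes between raclopride and vehicle, reporting a confidence interval and accounting for cells from the same mouse.

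Loss of current beyond rundown supports dependence on D2-type receptors. Your littermate recordings already address direct effects of the flashes on the tissue and electrode, so go ahead as planned.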